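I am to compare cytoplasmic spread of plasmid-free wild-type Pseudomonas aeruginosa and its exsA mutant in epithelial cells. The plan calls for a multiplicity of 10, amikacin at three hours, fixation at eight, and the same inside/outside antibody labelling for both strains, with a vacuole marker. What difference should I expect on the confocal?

One probe goes on every sample, and I'll call the outcome native, so could the probe be setting the result? Recording pipettes can apparently hide the neuronal connections they are meant to detect, possibly through spilled nucleotides. In Pseudomonas, inducing plasmid GFP with arabinose can weaken type III secretion and make wild type look like the null.

But such interference requires a process that is still running when the probe arrives. My strains have no plasmid to induce, and the antibodies meet them after fixation, when their positions are settled.

I expect cytoplasmic spread in some wild-type-infected cells, and a mutant confined to vacuoles. I'll stain both identically, exclude external bacteria and compare the fractions of invaded cells showing spread.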